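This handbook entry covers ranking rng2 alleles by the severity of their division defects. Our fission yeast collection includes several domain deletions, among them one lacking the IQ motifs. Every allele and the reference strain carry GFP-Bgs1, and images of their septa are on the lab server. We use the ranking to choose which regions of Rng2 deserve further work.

1. Keep mild alleles under consideration. GFP-Bgs1 partially suppresses sliding and septation defects in pxl1Δ and reportedly helps the rng2 IQ deletion too. A tagged reference cannot cancel this, since it has no defect to rescue.
2. Obtain each allele and the reference with untagged Bgs1. Match all other markers so that the tag's effect can be isolated.
3. Stain both sets with Calcofluor White, which makes scoring independent of GFP.
4. Calculate percent offset as 100 × (L/2 − d)/L, where L is cell length and d is septum distance from the nearest tip. Record the fraction above 10%. Tally single and multiple septa separately, because position alone misses septation defects.
5. Rank alleles using the untagged strains, because unequal rescue could change their order.
6. Calculate (tagged mutant − tagged reference) − (untagged mutant − untagged reference), with a confidence interval across cultures. Negative values indicate suppression and positive values indicate aggravation. Evidence beyond pxl1Δ is thin, so test each allele.
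7. Label any ranking based solely on GFP-Bgs1 images as provisional, since an important domain could look dispensable.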